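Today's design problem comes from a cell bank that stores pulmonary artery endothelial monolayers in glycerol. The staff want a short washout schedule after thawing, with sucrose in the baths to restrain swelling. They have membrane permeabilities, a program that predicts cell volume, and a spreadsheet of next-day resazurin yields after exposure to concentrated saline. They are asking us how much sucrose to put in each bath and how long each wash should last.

Before you run that program, ask where its minimum allowed volume will come from, because every bath must respect that number. The spreadsheet describes salt, and these cells will sit in sugar. Sucrose can hurt attached endothelium more than NaCl at the same nominal osmolality, so you could calculate a perfect schedule around an unsafe limit. Testing sugar alone would leave you unable to tell whether volume was really the trouble. Not every laboratory sees the same pattern, which is why you check both yourself.

First, make the two series in a common isotonic HEPES saline with calcium and magnesium, going up by 500 from 500 to 4000 mOsm/kg. For molality m, count on about m(1 + 0.095m) Osm/kg from sucrose and 1.85m to 2.0m from salt. Work per kilogram of water, and use your osmometer.

Second, take a resazurin reading, expose the two sets together for 15 minutes, and return them to isotonic buffer. Read again after 24 hours in culture. Yield is final over initial signal, divided by that ratio in equally washed isotonic controls.

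Third, give each solute its own curve, Y = A + (1 − A)/(1 + (ΔM/B)^C), fitting A, B and C against ΔM, the rise above isotonic. Do the curves agree? Then shrinkage is a plausible culprit. If they part, check your solutions again and look for missing cells.

Fourth, and this is the decision that counts, stay below where the more damaging curve turns down. Suppose you chose 1200 mOsm/kg, with isotonic at 300. Your cells must then keep 300/1200, or a quarter, of their osmotically active volume.

Now run the program. Adjust sucrose levels and wash times so that, as glycerol leaves, the predicted volume never falls below that floor. Add swelling and toxicity limits from separate experiments, and try the entire schedule on real monolayers before handing it to the bank.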